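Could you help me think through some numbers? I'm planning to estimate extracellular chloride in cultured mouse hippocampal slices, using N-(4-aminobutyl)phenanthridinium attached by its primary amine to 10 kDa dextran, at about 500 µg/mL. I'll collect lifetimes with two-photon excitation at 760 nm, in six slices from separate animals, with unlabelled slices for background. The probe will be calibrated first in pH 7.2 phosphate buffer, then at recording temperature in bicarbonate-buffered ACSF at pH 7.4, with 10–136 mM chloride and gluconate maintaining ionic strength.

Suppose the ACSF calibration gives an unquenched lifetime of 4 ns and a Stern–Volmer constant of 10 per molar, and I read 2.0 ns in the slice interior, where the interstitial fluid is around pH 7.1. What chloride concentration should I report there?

Chloride quenches the excited phenanthridinium ring by collision, shortening its lifetime according to the Stern–Volmer relation, τ₀/τ = 1 + K[Cl⁻]. Because you measure lifetime, uneven penetration of the dextran into the slice does not itself alter the reading.

The one mismatch to consider is that the interior is at pH 7.1 and your calibration is at 7.4. For that to matter, the probe would need a group that titrates in this range and affects its fluorescence. The ring nitrogen is quaternary, so it has no proton to gain or lose, and the primary amine is used in the dextran linkage, four carbons away from the ring. The accompanying drop in bicarbonate should also have little effect, since it is a weak quencher beside chloride. A shift of 0.3 pH units therefore calls for no correction.

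Use the ACSF constants, since they match your recording temperature and medium:

[Cl⁻] = (4.0/2.0 − 1)/(10 M⁻¹) = 0.10 M.

Report about 100 mM extracellular chloride, which is comfortably inside your calibrated range. At this point on the curve, an error of 0.1 ns in the measured lifetime corresponds to roughly 10 mM, so finer digits would mean little. Convert each slice's background-corrected lifetime separately, and give the mean and spread across the six animals.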